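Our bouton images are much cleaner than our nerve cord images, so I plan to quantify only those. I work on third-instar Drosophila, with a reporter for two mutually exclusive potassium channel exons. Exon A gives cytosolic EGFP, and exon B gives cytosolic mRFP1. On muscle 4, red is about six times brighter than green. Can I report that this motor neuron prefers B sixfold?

Not yet, because that number describes brightness at one site. Motor terminals can be more biased toward the majority exon than their own cell bodies. If B really dominates, I would expect a milder B preference in the soma. That expectation comes from one calcium channel gene, so allow for either direction or no shift in yours.

Build the reciprocal reporter, with B driving EGFP, and record both lines in boutons and somata without changing acquisition settings. Avoid red aggregates. Sparser expression should clean up the nerve cord, and trying several backgrounds will show how fragile the dim channel is.

At each site, calculate B:A as sqrt(R1 × R2), where R1 is your current red/green and R2 is the reciprocal line's green/red. Next obtain D = log2(bouton B:A divided by soma B:A) from each line's own readings, with larvae as replicates. If the signs agree, the shift tracks the exon. If they oppose, suspect color.

Report two ratios, each labeled by compartment, and check native RNA before claiming an absolute splicing proportion.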